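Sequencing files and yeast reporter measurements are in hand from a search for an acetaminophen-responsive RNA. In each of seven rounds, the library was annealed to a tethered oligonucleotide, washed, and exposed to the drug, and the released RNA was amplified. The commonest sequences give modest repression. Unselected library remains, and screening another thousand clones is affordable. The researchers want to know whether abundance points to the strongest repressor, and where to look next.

Let h be a sequence's probability of docking and r its probability of release by ligand. Ignoring amplification bias, its abundance after n rounds is proportional to its starting abundance times (hr)ⁿ.

Regulation in yeast requires no docking. Yet an aptamer whose fold hides the docking site, making h ten times smaller, falls behind tenfold every round. Capture can thus eliminate the best repressor.

Recovery from a ligand column contains no factor h. So, provided coupling leaves the drug's binding groups free, run about ten separate column rounds from the unselected library.

Column recovery does not reward switching either, so the frequency f of strong switches may be small, leaving median regulation near one. The chance of missing them all among N clones is (1 − f)ᴺ ≈ exp(−fN). Setting this to 0.05 gives N ≈ 3/f, or 750 clones if you assume f = 0.004.

Therefore screen late column pools clone by clone, however flat their medians, and retest the outliers. This argument shows that the loss is possible, but not how common it is. Measuring each winner's docking checks your own case.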